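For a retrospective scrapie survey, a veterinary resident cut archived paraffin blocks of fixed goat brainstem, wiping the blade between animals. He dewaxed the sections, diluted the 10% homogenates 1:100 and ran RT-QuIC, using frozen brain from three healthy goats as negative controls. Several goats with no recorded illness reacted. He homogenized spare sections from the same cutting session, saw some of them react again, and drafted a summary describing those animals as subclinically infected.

The repeat does not establish infection, because both sets of sections came off the same blade. Wiping does not reliably remove prions. A spontaneous reaction may drop out on a second run, but material from an earlier block can seed a fresh homogenate just as it seeded the first.

The controls also leave the question open. He loaded 10⁻³ tissue, and at 10⁻² to 10⁻³ the chief hazard in dewaxed brain is signal from negatives, with inhibition being mainly a problem of frozen tissue. Experience of this background differs among laboratories, and three frozen brains cannot measure his.

I recommend redoing the work in this order.

1. Return to the blocks. Cut away each exposed face with a brand-new blade and change to another before collecting tissue.
2. Assemble several dozen scrapie-free goat blocks and known positives, some weak, matching fixation, dewaxing and formic acid history. Test tenfold steps from 10⁻² to 10⁻⁸. Resolve reactive negatives by clean recutting and retesting first, since needless dilution loses weak infections.
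3. Adopt whichever single dilution distinguishes the groups best. Start from 10⁻⁴ tissue, which is 1:1,000 of his homogenates, in PBS with 0.1% SDS and N-2. Use quadruplicate wells of 2 µL plus 98 µL of mix. This starting point is human-derived, and goats, especially early in infection, may require more tissue.
4. Hold reader settings constant and average each goat's four peak readings. Count an animal only if at least two wells rise and its average exceeds the negative goats' mean by more than five standard deviations.
5. Follow an isolated rising well with four more and weigh all eight. Recut any animal still in doubt.
6. Challenge the dilution and cutoff with a separate set of known goats.

Animals that react solely at 10⁻² or 10⁻³ after clean cutting should remain unconfirmed until examined another way, for example by immunohistochemistry.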